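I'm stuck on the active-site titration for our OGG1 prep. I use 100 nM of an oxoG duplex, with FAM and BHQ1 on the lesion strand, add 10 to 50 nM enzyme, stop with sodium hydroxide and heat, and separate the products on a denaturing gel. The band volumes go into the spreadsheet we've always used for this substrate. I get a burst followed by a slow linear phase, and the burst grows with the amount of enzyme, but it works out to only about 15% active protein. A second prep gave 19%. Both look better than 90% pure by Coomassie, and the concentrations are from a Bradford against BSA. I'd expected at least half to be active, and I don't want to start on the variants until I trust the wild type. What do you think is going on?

I'd check the spreadsheet first. If it multiplies the uncut band by a quenching factor measured in solution or calculated from FRET distance, it can overcorrect badly, because BHQ1 can lose most of its quenching in a denaturing gel, probably through chemical modification. That could shrink the burst severalfold in both preps. Having no correction would tend to inflate your activity instead.

Inspect the formulas, then run uncut and fully cleaved substrate mixed to give 0, 10, 25, 50 and 100% product, equally loaded and given your usual hydroxide and heat. If the sheet gets those wrong, reanalyse your existing scans with fraction cleaved = P/(P + f × S). P and S are the product and uncut band volumes, and f is the fully cleaved standard's volume divided by the uncut standard's. If it gets them right, consider these in order:

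- The protein concentration may be overestimated, since Bradford response varies between proteins. Check A280 with the calculated extinction coefficient.
- The duplex may be incompletely annealed. Excess OGG1 or Fpg should cleave nearly all of it. Otherwise, reanneal with a 1.2 to 1.5-fold excess of complement, with C opposite the lesion.
- Enzyme may be lost on dilution. Dilute just before use, on ice, in low-binding tubes with 0.1 mg/mL BSA.
- Much of the protein may really be inactive, which Coomassie cannot show. Check for aggregates by size exclusion, and try colder expression and a faster purification.

Take each burst from the linear phase extrapolated to time zero, then use the slope of burst against enzyme concentration. If 15 to 19% survives these checks and is stable, proceed with the variants, comparing them by active concentration.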